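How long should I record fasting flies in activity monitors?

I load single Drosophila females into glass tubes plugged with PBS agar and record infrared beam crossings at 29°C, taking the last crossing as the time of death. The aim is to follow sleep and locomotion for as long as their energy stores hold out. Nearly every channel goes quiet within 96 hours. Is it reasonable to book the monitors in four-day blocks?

Best answer: Replace the plugs first. Whether in a tube or a vial, a fly on PBS can die earlier than its stores require, so your traces may end days too soon.

Use the holidic diet's mineral base. Autoclave 20 g agar in 850 mL purified water. At 60°C, mix in 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Follow with individual stocks supplying 250 mg apiece of CaCl₂·6H₂O and MgSO₄, 25 mg apiece of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, then bring to one litre. Verify these amounts against the standard formula.

The longest survivors may reach about ten days, so maintain 65% humidity and renew the tubes every second day. You can then record beyond day five, when oenocyte lipid is falling and small droplets appear in the fat body.

Support for this is still modest. Split your first run among mineral, acetic-acid-free mineral, PBS and water plugs, and test triglyceride and glycogen in failing flies before calling their stores exhausted.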